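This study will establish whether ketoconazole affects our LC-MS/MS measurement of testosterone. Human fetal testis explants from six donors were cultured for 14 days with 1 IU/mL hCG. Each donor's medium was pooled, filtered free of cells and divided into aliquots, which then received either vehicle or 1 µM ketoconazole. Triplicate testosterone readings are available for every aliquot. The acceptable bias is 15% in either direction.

All pools will enter a standard paired analysis. We will average triplicates, calculate bias as 100 × (ketoconazole/vehicle − 1) per donor, and accept the assay if the 90% confidence interval for mean bias lies within ±15%.

Masking by hCG requires living tissue whose stimulated output can offset ketoconazole's partial block. Here the drug was added after the cells were removed, so hCG-free cultures are unnecessary. Because findings on masking conflict, any later study that treats tissue will first verify suppression in both the presence and absence of hCG.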